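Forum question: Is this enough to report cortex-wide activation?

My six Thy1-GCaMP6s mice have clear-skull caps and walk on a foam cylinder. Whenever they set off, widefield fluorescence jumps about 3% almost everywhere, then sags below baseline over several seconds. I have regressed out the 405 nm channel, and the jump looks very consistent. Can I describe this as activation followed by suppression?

Best answer: Regressing out 405 nm is standard, but violet light penetrates tissue and is absorbed differently from blue, so blood effects can survive. Through cleared skull, plain GFP can produce your jump and sag. Record GFP-only mice with matched caps, expression, optics, and walking speeds, process them identically, and claim only what clearly exceeds their response. Glass windows largely eliminate the false jump, though the sag remains. This rests on one lab's evidence, so check your own rig. Until then, report a fluorescence change whose neural share is undetermined.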